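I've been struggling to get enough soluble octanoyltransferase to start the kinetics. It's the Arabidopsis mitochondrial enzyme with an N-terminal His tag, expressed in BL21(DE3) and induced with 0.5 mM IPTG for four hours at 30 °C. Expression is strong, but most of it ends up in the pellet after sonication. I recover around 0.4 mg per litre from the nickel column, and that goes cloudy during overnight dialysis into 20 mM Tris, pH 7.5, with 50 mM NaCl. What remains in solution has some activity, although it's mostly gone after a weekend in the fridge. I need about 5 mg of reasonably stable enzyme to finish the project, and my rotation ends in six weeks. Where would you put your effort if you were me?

I'd put the first week into colder expression and a better buffer, while cloning an MBP fusion as insurance. You already have active enzyme, and keeping just 1 mg per litre would make this a six-litre prep.

- Check the construct today. If it retains the mitochondrial targeting sequence, that could explain much of the insolubility. Use a targeting prediction and an alignment with bacterial LipB to choose a start just before the conserved region.
- Slow the expression down. Grow to an OD600 of 0.6, cool to 16 to 18 °C, and induce with 0.1 mM IPTG overnight. Compare soluble fractions from 50 mL cultures before scaling up.
- Drop the low-salt dialysis, which is the likeliest cause of the clouding. Try 50 mM HEPES at pH 7.5, 300 mM NaCl, 10% glycerol and 0.5 mM TCEP throughout, adding imidazole for the column. The reductant protects the catalytic cysteine, whose oxidation may explain the lost activity. Desalt straight after elution.
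- Stop storing it in the fridge. Purify in one day, keep it around 1 mg/mL, and flash-freeze single-use aliquots for −80 °C. Check that one survives thawing with its activity intact.

To find the best buffer quickly, split one eluate between 150, 300 and 500 mM NaCl at pH 7 and 8, avoiding the predicted pI. Leave the samples overnight, spin them, and measure protein and activity in the supernatants.

If soluble yield hasn't improved by the end of week two, switch to His-MBP on the mature sequence. You can leave MBP attached for kinetics, provided you report it and gel filtration shows the fusion isn't aggregated. GroEL/ES coexpression is my next fallback, while refolding is too much of a gamble in six weeks.

Aim to make the large prep in week three, and recheck how much you need. At 0.5 µM in 50 µL, each assay uses under 1 µg of unfused enzyme, so 1 mg may finish the project.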